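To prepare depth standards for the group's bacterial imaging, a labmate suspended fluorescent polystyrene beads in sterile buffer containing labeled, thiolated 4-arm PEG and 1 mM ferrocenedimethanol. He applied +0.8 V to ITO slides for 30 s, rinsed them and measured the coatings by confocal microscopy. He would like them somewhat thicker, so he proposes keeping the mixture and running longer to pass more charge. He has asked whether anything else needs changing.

Running longer is the natural first move, and it is the right one here. It becomes unproductive when live cells share a mixture with too little mediator, below about 2 mM for E. coli. The cells probably consume oxidant nearly as fast as it arrives, leaving current to flow with little crosslinking. His mixture contains inert beads in sterile buffer, so that competing consumption is absent and the threshold does not apply. Bead suspensions can gel even at 0.5 mM.

He should keep 1 mM and +0.8 V, try 60, 90 and 120 s, and measure the rinsed coatings in the PEG channel. Plotting thickness against Q = ∫I dt will let him interpolate to the depth he wants. Growth may slow as the layer builds, so twice the time need not give twice the thickness. A consistent delay after loading will help keep bead numbers comparable.

The proposal can go ahead as written, with one further slide to confirm the chosen duration.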